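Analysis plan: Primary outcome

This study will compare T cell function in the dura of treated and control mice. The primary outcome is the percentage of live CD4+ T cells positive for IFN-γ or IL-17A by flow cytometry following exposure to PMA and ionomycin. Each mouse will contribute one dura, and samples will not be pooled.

Each dura will be stimulated whole, before any enzymatic digestion. After 4 hours at 37°C with PMA, ionomycin and brefeldin A, it will be digested for 30 minutes with collagenase D and DNase I, filtered and stained. Conventional stimulation of a digested suspension reportedly reduces viability substantially, which would weaken precision and might bias the outcome. Because this evidence is unquantified and from one source, both orders will first be checked on matched duras for viability, absolute live CD4+ yield and cytokine signal above unstimulated tissue.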